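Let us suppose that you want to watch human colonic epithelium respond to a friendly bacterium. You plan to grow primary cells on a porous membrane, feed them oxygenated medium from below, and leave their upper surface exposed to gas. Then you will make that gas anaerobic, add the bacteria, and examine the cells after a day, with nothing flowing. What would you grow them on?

Most people would try Matrigel-coated 0.4 µm polyester, and in air the sheet looks excellent. But anaerobic gas brings damaged patches, and after a day with even the probiotic *Lactobacillus rhamnosus* GG, most cells are dead or gone. Health in air does not prove the support adequate. Instead, chemically anchor collagen I to 8 µm polyester, dry it into a thin film, and put the Matrigel over that. This sheet stays intact for a day, or two with washout, reinoculation and some extra cell death. So build on the film, and schedule one day of coculture.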